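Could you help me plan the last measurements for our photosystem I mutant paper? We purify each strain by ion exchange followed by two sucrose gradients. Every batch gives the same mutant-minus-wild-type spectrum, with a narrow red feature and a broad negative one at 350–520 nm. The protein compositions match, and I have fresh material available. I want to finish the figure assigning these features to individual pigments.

What catches my eye is that the broad feature lies where carotenoids absorb, and you have seen it at only one stage of purification. Your wild type may consistently retain more loose carotenoid through both gradients. That would look like loss from the mutant in every batch, so further replicates will not settle it.

Build the figure around a test of persistence. Today, measure both bands at about 0.8 absorbance at 680 nm. Halve their sucrose concentration with buffer and load parallel 10–30% gradients, keeping dodecyl maltoside at 0.05% to protect integral pigments. Spin for 12 hours at 240,000 × g.

Tomorrow, harvest matching oligomers and measure again. After baseline correction, scale each spectrum so that its 550–750 nm area equals its chlorophyll count per monomer. Plot both days' differences together.

Assign only features that remain unchanged and exceed your wild-type batch variation, backing any carotenoid assignment with pigment analysis of the final material. If only the broad feature disappears, label it carryover. If the red feature changes too, investigate damage or free chlorophyll. This procedure has had little testing, so follow a partial decline with another gradient.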